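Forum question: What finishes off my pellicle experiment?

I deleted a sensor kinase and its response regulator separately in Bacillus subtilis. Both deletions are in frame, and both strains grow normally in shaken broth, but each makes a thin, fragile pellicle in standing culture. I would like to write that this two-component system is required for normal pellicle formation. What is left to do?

Best answer: Most people would complement each mutant and stop. However, each mutant keeps an unpartnered protein that might itself spoil the pellicle. A lone kinase may phosphorylate other regulators, and a lone regulator may become stuck on. Complementation restores function and partnership together, so rescue fits either explanation.

Delete both genes and assay that strain beside the singles and wild type. A defect rescued by returning both genes supports "required". If the double's confidence interval excludes a meaningful defect, the system is dispensable under your conditions, however poor the singles look.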